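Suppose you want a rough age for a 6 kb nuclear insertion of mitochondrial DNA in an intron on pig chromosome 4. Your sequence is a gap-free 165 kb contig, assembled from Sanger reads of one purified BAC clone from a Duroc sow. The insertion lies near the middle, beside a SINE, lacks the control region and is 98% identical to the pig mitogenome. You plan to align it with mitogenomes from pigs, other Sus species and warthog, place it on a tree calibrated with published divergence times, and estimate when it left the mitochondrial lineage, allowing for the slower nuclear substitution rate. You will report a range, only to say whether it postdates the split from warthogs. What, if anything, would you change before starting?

Your sequence comes from one purified BAC, read by Sanger sequencing and assembled without gaps, with the insertion far from either end. That matters because the usual danger with nuclear mitochondrial copies is mistaking real mitochondrial DNA for them, or joining the two during assembly. A single clone with long nuclear flanks leaves little room for either.

The neighbouring SINE could confuse a whole-genome assembly, but it poses little threat within one finished clone. The missing control region costs you little too, since it aligns poorly between species and would probably have been excluded. Six kilobases leaves plenty of informative sites.

Now consider the clock. Mitochondrial dating was built for sequences that all keep evolving as mitochondria, whereas yours slowed down and escaped selection when it entered the nucleus. Dividing two percent by a single mitochondrial rate would therefore mislead. You already allow for this, and the point where the insertion joins the tree carries most of the information anyway.

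Could an ancient insertion look young because it changed so slowly? Suppose it arrived before the warthog split and then never changed at all. It would still differ from modern pig mitochondria by everything that lineage has accumulated since, roughly half the distance between pig and warthog. I would expect that to be several percent, comfortably above your two, and nuclear mutations would only widen the difference.

Exchange of mitochondria among Sus species, or the mixed European and Asian ancestry of domestic breeds, might shift its placement within the genus. Neither is likely to move it across the much deeper warthog split. Uncertain calibrations will stretch the range in years, but they will not change the branching order on which your conclusion rests.

I would change nothing and run the analysis as planned, reporting the range alongside the support for the insertion's placement. I expect it to fall within Sus, well after the separation from warthogs, and I am quite confident of that ordering, though much less so of any particular date.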